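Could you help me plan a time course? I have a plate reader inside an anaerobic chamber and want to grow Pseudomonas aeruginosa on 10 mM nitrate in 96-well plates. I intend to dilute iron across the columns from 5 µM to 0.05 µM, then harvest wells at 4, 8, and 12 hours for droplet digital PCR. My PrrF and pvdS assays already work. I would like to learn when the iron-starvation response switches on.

Replace the iron dilutions with a calprotectin series. On nitrate without oxygen, your lowest-iron wells will probably stall while both transcripts stay near baseline, and digital PCR cannot recover an induction that never happened. Even thin, iron-poor cultures may not be responding. Calprotectin binds Fe(II) but seems to leave enough within reach for growth and strong expression of both genes.

Fill every well with metal-replete medium containing 5 µM Fe(II) and your nitrate, plus 1 mM calcium to tighten the protein's metal binding. Assign columns to 0, 10, and 20 µM calprotectin, matching buffer volumes. Let the plates degas in the chamber beforehand. Start well-fed cells at OD600 0.05 and incubate at 37°C.

At each harvest, plate for viable counts and assay feoB and phuR alongside your two targets. Take your timing from the lowest dose that raises PrrF while counts are still climbing. Compare nirS with an aerobic sample to verify anaerobiosis, and follow znuA and mntH2 for zinc and manganese effects.

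This has not worked uniformly across labs, so try one plate first.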